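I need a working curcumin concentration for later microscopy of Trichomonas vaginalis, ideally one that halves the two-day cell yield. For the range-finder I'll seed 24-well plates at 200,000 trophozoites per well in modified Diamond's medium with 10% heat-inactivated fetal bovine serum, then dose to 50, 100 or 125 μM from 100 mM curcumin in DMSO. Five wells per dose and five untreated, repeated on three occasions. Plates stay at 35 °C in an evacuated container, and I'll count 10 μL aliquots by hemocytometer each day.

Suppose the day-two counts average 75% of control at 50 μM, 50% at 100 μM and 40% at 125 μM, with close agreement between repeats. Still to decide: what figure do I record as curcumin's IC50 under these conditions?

Because the controls are untreated, the dosed wells differ from them in DMSO as well as curcumin, and the solvent rises with the dose. A 100 mM stock gives 0.05% DMSO at 50 μM, 0.1% at 100 μM and 0.125% at 125 μM. To shift the estimate appreciably, 0.1% would have to suppress yield by roughly 10% or more. Trichomonads generally tolerate several times that concentration, so solvent is an unlikely explanation for a halving. A matched vehicle belongs in the later microscopy, but its absence here does not undermine the figure.

Curcumin is also poorly soluble and can degrade in medium, so the free concentration will be below the amount added. Serum helps to disperse and stabilize it, while the mildly acidic medium and reduced oxygen slow its breakdown. Inhibition continues to increase between 100 and 125 μM, which argues against a solubility ceiling below the midpoint. Any remaining losses should recur when the same preparation is used for microscopy.

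The controls could also approach their maximum density by day two, letting treated cultures partly catch up. The daily counts will indicate whether growth has slowed. That would matter for an IC50 based on growth rate, but the stated aim is to halve the two-day yield, which is exactly what was measured.

The counts fall steadily with dose and reach 50% at a tested concentration, with a point on either side. The figure to record is an IC50 of approximately 100 μM (about 37 μg/mL), specified as nominal curcumin for 48-hour cell yield, with 0.1% DMSO. It is a suitable working concentration for microscopy provided that the inoculum, well volume, serum and incubation conditions stay the same.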